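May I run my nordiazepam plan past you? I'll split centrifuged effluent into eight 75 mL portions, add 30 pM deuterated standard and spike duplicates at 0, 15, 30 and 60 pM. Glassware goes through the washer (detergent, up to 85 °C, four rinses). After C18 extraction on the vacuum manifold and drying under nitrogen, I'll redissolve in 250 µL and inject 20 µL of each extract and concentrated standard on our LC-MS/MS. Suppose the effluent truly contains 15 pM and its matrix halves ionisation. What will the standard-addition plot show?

I'll start with the amounts. At 15 pM, 75 mL holds about 1.1 pmol, or 0.3 ng. Concentrating 300-fold gives 4.5 nM and roughly 24 pg per injection at full recovery. Even with ionisation halved, that suits a typical triple quadrupole and is far below saturation.

Could carryover compete? My highest sample contains only five times as much as my lowest, so a rough 0.1% injector carryover adds just 0.5%. A standard would need to be about a hundred times stronger than the unspiked extract to add 10%, far above the range needed here, and a solvent blank after it would reveal that. Glassware would have to pass on about 2% of the highest sample to add 10%, which is implausible after hot detergent and four rinses.

Suppression should affect the nearly co-eluting deuterated standard equally, so it cancels in the ratio, as do extraction losses.

I therefore expect a straight line, with analyte-to-internal-standard ratios near 0.5, 1.0, 1.5 and 2.5, assuming equal response. The x-intercept will be about −15 pM, giving the correct 15 pM. Plotting raw areas would halve the slope relative to clean solvent but leave that intercept unchanged.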